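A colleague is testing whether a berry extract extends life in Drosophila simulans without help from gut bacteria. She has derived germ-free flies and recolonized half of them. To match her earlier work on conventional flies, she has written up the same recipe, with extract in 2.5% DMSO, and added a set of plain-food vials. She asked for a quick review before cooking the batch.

A quick conclusion that the extract needs bacteria could be false, because solvent deaths can hide a benefit. DMSO at 2.5% can kill germ-free adults that would tolerate it with their microbes, and plain-food vials cannot recover the masked effect. She should use 0.25% everywhere, conventional flies included, by adding 250 µL of fully dissolved 400× stock per 100 mL. That level comes from one fly strain, so she should pilot it in hers. Every group, including the recolonized flies, must survive comparably on vehicle and plain food before she judges the extract against that group's vehicle.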